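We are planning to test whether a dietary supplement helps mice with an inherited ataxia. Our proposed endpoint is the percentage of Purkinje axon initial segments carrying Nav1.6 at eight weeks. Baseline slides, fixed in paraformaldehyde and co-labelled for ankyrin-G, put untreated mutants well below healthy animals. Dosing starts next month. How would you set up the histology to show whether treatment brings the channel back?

First establish that there is anything to bring back. Paraformaldehyde and a weak antibody can undercount mutants disproportionately, so your baseline does not yet demonstrate even a partial reduction.

Before dosing, take untreated mice of both genotypes. After a PBS flush, perfuse and postfix overnight using 3% glyoxal, 0.75% acetic acid and 20% ethanol, adjusted to pH 5.0. Titrate candidate Nav1.6 antibodies on healthy cryosections, accepting one only when hardly any Purkinje segments remain blank. Don't skip this, as the evidence for changing fixative alone is thin.

Incubate sections with that antibody and anti-Kv1.2 overnight at room temperature. Kv1.2 shows the basket cell pinceau wrapped around each segment, whereas ankyrin-G leaves you searching among countless granule layer profiles. Make sure that disease, and later treatment, leaves pinceaux visible. Each animal's score is 100 times its Nav1.6-positive segments divided by its Kv1.2-identified segments.

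Both genotypes may now score close to 100%. In that case, drop this endpoint and check sodium current, which can be low despite normal counts. If the deficit persists with well-stained controls, use this protocol for every treatment arm.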